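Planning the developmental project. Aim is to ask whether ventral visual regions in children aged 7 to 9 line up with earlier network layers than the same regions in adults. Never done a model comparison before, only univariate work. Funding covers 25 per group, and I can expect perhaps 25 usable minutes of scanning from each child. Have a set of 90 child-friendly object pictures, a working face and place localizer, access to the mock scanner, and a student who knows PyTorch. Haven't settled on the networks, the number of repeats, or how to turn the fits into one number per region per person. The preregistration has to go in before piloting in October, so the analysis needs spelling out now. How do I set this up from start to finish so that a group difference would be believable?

Design around reliability, because noisier children can look shifted in depth. Show all 90 pictures once per five-minute run, with three-second trials, blanks and an easy detection task. Four runs leave five minutes for the localizer. Give both groups mock training and identical protocols.

Preregister ImageNet-trained ResNet-50, with AlexNet as a replication. In equal-sized face and place regions, correlate crossnobis dissimilarities with each layer's. Your number is the centre of mass of the positive correlations across depth, which is steadier than the peak. Also compute it from cross-validated voxelwise ridge fits, which can ignore features a region lacks and so may favour different layers. Test groups by permutation under each metric, correcting across regions, with early visual cortex as a control. Claim a general shift only if both show it, and otherwise name the metric.

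Fix exclusions now, such as fewer than three runs with mean framewise displacement under 0.5 mm. Require the effect to survive adding noise to adults until their reliability matches the children's.

Your sample detects only large effects (d around 0.8), so preregister a fallback of 45 pictures with eight repeats if pilot reliability is poor.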